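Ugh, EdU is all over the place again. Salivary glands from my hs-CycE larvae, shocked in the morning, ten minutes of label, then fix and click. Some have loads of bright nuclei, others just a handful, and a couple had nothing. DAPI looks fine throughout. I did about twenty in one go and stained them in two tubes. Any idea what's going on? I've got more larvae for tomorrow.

My best bet is that the glands were caught at different points in the response. Larval age matters a lot, because younger third instar glands are still endocycling on their own, while those of late wanderers have largely stopped and take over an hour to respond to cyclin E. A ten-minute pulse is only a snapshot, and dissecting twenty in one go can add a sizeable spread in timing. Pick larvae about to pupate, ideally from a short egg lay, and shock them in staggered groups of five so each gets the same recovery.

Next comes the shock itself. If you used the usual 37 °C, drop to 35 °C. At 37 °C nuclei enter S phase later and out of step, probably because they recover unevenly from the heat's block on transcription. Larvae buried in food also warm more slowly than those on the wall, so put them in ventilated, thin-walled tubes with damp paper and hold them below the waterline for 30 minutes. Also check that every larva carries the transgene, as a balanced stock or a cross could explain the blanks.

The third possibility is the labelling or click. Glands clump, and normal DAPI doesn't show that the other reagents worked. Trim the fat body, label straight away in room-temperature Schneider's with 10 to 20 µM EdU, permeabilise in 0.5% Triton for 20 minutes, and click with fresh ascorbate or buffer additive, keeping the glands moving.

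Look at today's slides first. If one tube was much worse, suspect the staining. If both contain the full range, with bright nuclei right beside blank ones, it's probably biology. Sister glands that match each other while animals differ point to stage, genotype or shock.

Tomorrow, try 70, 90 and 120 minutes of recovery at room temperature, with an unshocked group, and keep glands from each larva paired. Most nuclei should label by about 90 minutes, though your stock may differ. Stay within three hours, after which induced and natural S phases are hard to tell apart. Leave some eye discs or brain in every tube as a positive control, since they always have replicating cells. Bright discs beside blank glands largely clear the chemistry. If it's still patchy and you only need to know whether nuclei entered S phase, lengthen the pulse to 30 to 60 minutes at the best time point.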